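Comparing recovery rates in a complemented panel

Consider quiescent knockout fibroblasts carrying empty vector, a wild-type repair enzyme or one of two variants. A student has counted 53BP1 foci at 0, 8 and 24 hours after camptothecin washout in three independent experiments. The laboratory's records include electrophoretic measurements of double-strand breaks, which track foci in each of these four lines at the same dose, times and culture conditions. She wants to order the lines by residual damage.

A focus represents a cell's response to a break. Comparing genotypes by foci therefore goes wrong when one of them loses its foci while its DNA remains broken, allowing a severe mutant to pass as a mild one. An uncharacterized panel needs a physical assay, such as the neutral comet, on every member.

Here that requirement has already been met. Breaks and foci track one another in all four lines under the conditions in use, so the student can rank directly from her counts.

For each experiment, she subtracts the mean foci per nucleus in vehicle controls from the mean in treated cells at each time. She orders the lines by the excess at 24 hours and divides that excess by its value at washout to obtain the fraction remaining. The 8-hour point helps distinguish early from late recovery. Uncertainty is calculated across the three experiments, because nuclei on one coverslip are not independent replicates, and lines that cannot be distinguished share a rank. Her report cites the existing validation.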